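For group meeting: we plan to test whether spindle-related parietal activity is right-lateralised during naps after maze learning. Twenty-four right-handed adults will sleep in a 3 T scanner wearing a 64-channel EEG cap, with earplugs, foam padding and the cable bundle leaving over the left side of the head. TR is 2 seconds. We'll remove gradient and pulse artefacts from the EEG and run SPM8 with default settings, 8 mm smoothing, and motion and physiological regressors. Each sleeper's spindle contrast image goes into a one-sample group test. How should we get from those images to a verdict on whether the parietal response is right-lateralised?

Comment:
A significant cluster on the right and none on the left would not establish a difference, so our natural move is to compare matching parietal regions within each sleeper. That works only if the contrast images measure both sides on equal terms, and we should check whether ours will.

Smoothing by 8 mm could mix hemispheres near the medial wall, but would mostly weaken an asymmetry and scarcely matters for lateral parietal cortex. Residual gradient or pulse artefacts could cause false spindle detections, yet both hemispheres share the same event regressor, so those errors have no obvious preferred side. Anatomical asymmetry makes voxelwise flipping unreliable, but reasonably broad homologous regions should tolerate it.

The cable bundle is harder to set aside, because it lies on the left in all twenty-four people. Bundled leads can disturb the radiofrequency field and darken the tissue beneath them. SPM8 scales each session by a single overall mean, so an identical percentage response yields a smaller contrast value wherever the baseline is darker. Its default mask also discards voxels below eighty percent of the global signal, and a voxel missing in one sleeper disappears from the group test. Either effect could favour the right consistently, and a paired test would accept that bias as biology. Motion and physiological regressors would not remove it. We do not know that the shading will reach parietal cortex, but a modest amount could rival the asymmetry we are seeking.

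We will define homologous parietal regions in advance, extract each sleeper's spindle response, and test right minus left across the group, reporting the confidence interval. Two safeguards come first. We will inspect mean images and individual masks, refitting with an explicit brain mask and a lower intensity threshold if cortex has been lost. We will also express each response as a percentage of its own local baseline. If a rightward difference survives with adequate signal on both sides, we can be reasonably sure that the parietal response is lateralised.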